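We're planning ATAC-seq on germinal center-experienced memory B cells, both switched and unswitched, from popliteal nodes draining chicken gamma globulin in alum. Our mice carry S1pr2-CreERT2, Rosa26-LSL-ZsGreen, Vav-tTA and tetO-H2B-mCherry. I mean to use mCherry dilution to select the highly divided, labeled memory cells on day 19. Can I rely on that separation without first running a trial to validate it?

Yes. The reporter separates labeled memory by division history in draining nodes after protein in alum, which is your setting, and every mouse provides its own high and low references.

It is useful because the driver also marks activated B cells. Up to around half of green memory has undergone little recent division and may not come from germinal centers (GCs), even when tamoxifen is postponed. A bulk library would blend the two populations' chromatin. The mix is not the same in every lab's hands, so check yours within the main experiment.

1. Immunize on day 0, including no-tamoxifen and adjuvant-only controls to establish background.

2. On day 6, inject 2 mg doxycycline intraperitoneally. Then provide 1 g/L in drinking water with 5% sucrose for six days.

3. Give 12 mg tamoxifen orally on day 9, and collect the nodes on day 19.

4. Add IgD, IgM, CD80 and PD-L2 to your panel, and gate memory as CD38⁺ GL7⁻ ZsGreen⁺ B cells.

5. Set mCherry-high on follicular cells and mCherry-low on GC cells. The low level corresponds to at least four divisions. Collect low and high memory separately.

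6. Leave isotype and antigen gates out of the sort. Keeping only switched cells would cost about half of your highly divided memory, while bait can miss most memory and favor little-divided cells.

7. Read the extra stains. Green memory that is largely switched or CD80⁺ PD-L2⁺, with scarce green CD38⁺ GL7⁺ IgD⁺ cells, means the label alone will probably serve in future. Otherwise, sequence antibody genes from a reserved sample of green IgD⁺ memory. Extensive mutation across the sample supports GC origin, whereas many near-germline sequences are a reason to keep using the reporter.

Some labeled activated cells also become mCherry-low, so word the population's description accordingly. Make your libraries from the low fraction and call it predominantly GC-derived memory.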